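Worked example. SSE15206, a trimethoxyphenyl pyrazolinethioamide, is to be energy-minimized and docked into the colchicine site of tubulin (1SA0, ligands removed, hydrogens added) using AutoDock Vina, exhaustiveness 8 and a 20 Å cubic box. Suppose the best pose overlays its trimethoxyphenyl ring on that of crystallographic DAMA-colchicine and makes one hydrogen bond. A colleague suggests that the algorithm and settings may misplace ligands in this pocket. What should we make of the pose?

The colleague's concern could involve either searching or scoring. A search failure is most likely with a large, flexible ligand or an oversized box. SSE15206 is small, with few rotatable bonds, and a 20 Å box centred on the site covers the pocket without much excess. Exhaustiveness 8 should ordinarily be adequate.

Scoring is less certain, because Vina uses an approximate function and a rigid receptor, here from a structure of modest resolution. To overturn the main interpretation, those errors would have to put the trimethoxyphenyl ring in the wrong subpocket. Yet it occupies the hydrophobic region near β-Cys241 that holds the same group in DAMA-colchicine and several other colchicine-site ligands. The crystallographic ligand was removed, so no overlay was imposed. The pocket does retain a shape suited to that group, which makes the agreement less than independent proof, but that shape also reflects a real binding preference. Gross misplacement is therefore unlikely.

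The single hydrogen bond is no warning sign, since binding here is largely hydrophobic. Its exact partner is less secure than the ring position, because a shift of roughly an ångström could change it.

The pose should be accepted as a plausible working model of colchicine-site binding, with the trimethoxyphenyl placement its best-supported feature. Redocking DAMA-colchicine to within about 2 Å would be a quick check of the settings, but nothing described suggests a software artefact. Establishing actual binding at this site would require an experiment such as colchicine competition.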